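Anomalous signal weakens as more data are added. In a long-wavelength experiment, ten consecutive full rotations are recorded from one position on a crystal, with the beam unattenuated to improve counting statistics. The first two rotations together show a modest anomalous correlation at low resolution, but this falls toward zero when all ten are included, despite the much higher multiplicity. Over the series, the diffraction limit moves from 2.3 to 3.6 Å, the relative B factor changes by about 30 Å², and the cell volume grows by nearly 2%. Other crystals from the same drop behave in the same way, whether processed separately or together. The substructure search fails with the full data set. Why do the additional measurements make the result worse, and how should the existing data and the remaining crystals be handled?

This is radiation damage. The resolution loss, rising B factor and swelling cell show that the later rotations measure a weaker, changed structure. Sulfur anomalous differences are only about 1 to 2% of the amplitudes, so these changes swamp them, and the sulfur sites themselves are among the first damaged. Multiplicity reduces random error but cannot remove this drift.

For the existing data:

- Rescale the first half, one, two and three rotations separately, keeping Friedel mates apart, and choose the cutoff giving the best low-resolution anomalous correlation. A relative B change within about 5 Å² is a useful guide.
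- Merge those early portions across crystals, after checking indexing and isomorphism. If the correlation stays weak, see whether phenix.scale_and_merge improves it, since scaling errors can also hide the signal in these trimmed data.
- Run several thousand SHELXD trials at cutoffs from 3 to 4.5 Å.

For the remaining crystals:

- Start at 5 to 10% transmission, and use RADDOSE-3D to keep the total below about 5 MGy per crystal, preferably less.
- Collect full rotations in 0.1 to 0.2° frames, changing orientation between them.
- Match the beam to the crystal, or translate along it to expose fresh volume.
- Build multiplicity by adding crystals, processing as you go.

If the search still fails, use a predicted model for MR-SAD, or try an iodide soak or selenomethionine. Use only the early data for refinement too.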